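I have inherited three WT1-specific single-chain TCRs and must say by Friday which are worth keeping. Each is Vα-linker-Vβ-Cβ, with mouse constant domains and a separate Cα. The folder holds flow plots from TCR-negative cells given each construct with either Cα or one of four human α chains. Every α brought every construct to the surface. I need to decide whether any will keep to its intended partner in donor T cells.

None of those α wells contained β or Cα. Nearly any uncontested α rescues this format, so I cannot reject anything yet. I'll repeat with an unrelated full-length β from another Vβ family, reading each construct's Vβ, then add Cα and see how much multimer binding holds. I also need CDR3α point mutants that express with Cα but cannot bind. If intact parental α restores their binding, that shows Vα replacement, which Cα borrowing cannot mimic. I'll rank on what survives competition, then confirm in donor cells.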